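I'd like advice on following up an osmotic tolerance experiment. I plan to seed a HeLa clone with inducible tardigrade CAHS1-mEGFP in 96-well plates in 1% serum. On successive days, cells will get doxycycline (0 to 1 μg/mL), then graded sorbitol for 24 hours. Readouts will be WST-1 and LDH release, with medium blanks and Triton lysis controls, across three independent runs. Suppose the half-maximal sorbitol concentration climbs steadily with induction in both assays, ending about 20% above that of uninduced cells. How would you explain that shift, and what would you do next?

It helps to put the shift in osmotic units. If your uninduced midpoint is roughly 300 to 500 mM sorbitol, 20% means tolerating another 60 to 100 mM. Even strongly expressed CAHS1 would probably reach only tens of micromolar, over a thousandfold too little to balance that as a dissolved solute. It could, however, act structurally. Cells shrink within seconds to minutes, and crowding can drive CAHS proteins to assemble on a similar timescale, whereas the cells' own osmolyte accumulation takes hours. A day of induction puts the protein in place beforehand.

Doxycycline rises along with expression, so could the drug be responsible? Your top dose is about 2 μM, which is osmotically trivial. It can partly inhibit mitochondrial translation, and low serum leaves more of it free, but marked effects on HeLa viability over two days generally need higher doses. A modest change in growth or WST-1 reduction would mainly alter the curve's height, which drops out when each doxycycline dose has its own sorbitol-free and Triton controls. To explain your result, the drug would also have to keep membranes intact at substantially higher osmolarity, which is unlikely. Likewise, any direct effect of sorbitol on the assay chemistry would be shared across induction levels and should not produce a graded shift in both readouts.

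I would read this as modest, dose-dependent protection by CAHS1-mEGFP, plausibly through assembly that stabilises cellular contents, although these data don't establish the mechanism. Next, I'd confirm it in a second clone alongside an inducible mEGFP-only line given the same doxycycline series. Then image assembly during sorbitol addition and washout, and test whether an assembly-defective variant loses protection at matched expression. Equiosmolar NaCl would show whether the benefit extends beyond sorbitol, and colony formation after washout would distinguish lasting survival from delayed death.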